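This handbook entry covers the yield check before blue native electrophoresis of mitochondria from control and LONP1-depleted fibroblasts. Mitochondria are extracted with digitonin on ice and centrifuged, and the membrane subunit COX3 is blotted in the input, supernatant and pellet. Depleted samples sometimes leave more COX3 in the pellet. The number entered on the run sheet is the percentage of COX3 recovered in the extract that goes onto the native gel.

1. Keep the usual gentle extraction. A sonicated comparison is needed when a membrane protein's pellet is offered as evidence of aggregation, because easily dispersed material also sediments. Here you are recording only extraction yield, and sonication could disrupt the complexes.
2. Blot equivalent portions and calculate supernatant/(supernatant + pellet), which gives the share available for the gel.
3. Confirm that the fractions add up to the input, since losses distort that share.
4. Record a lower yield as reduced extractability in digitonin, which is what you measured, and run the gel.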